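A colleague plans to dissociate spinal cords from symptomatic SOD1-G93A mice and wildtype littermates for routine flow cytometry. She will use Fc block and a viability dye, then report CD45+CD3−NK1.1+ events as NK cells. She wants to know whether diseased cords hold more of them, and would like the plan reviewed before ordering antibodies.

The gate needs checking because it admits myeloid cells. With at least one panel, NK1.1-stained microglia and other myeloid cells are more frequent in these cords than in wildtype, despite her precautions. Labs differ on this, so she should backgate both groups onto CD45, CX3CR1 and F4/80. She should remove any CD45-intermediate CX3CR1+ or CD45-high F4/80+ events and confirm the remainder with NKp46 or CD49b. Excluding on CD11b alone would discard mature NK cells. Her order should therefore include CX3CR1, F4/80 and NKp46.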